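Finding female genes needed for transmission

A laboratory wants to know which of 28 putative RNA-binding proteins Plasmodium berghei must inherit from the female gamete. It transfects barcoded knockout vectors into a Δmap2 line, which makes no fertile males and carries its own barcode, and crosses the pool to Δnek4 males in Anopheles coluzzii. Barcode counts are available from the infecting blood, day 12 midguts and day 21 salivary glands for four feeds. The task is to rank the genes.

The usual approach divides each target's reads by all reads and compares mosquitoes with blood. Its flaw is the assumption that the background mutation does nothing after fertilization. If the background barcode declines, every target appears to gain.

Test the line first. For each feed and stage, calculate:

Background share = background reads / (background reads + target reads).

With one barcode of each kind per mutant, inheritance predicts 50% throughout. The blood replicates show how much scatter to allow. Expect Δmap2 to hold 50% in blood but run lower and vary widely in oocysts and sporozoites, possibly through defective sporozoite development. Evidence for this is limited, so let your own counts establish the size.

If the share falls or becomes erratic, rebuild the pool in Δhap2, piloting that cross through to the glands first. Meanwhile, calculate frequencies among target reads only and divide each by its value in the matching blood. This removes the inflation but leaves any genetic interactions, so the ranking is provisional and hits need confirming with clonal knockouts.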